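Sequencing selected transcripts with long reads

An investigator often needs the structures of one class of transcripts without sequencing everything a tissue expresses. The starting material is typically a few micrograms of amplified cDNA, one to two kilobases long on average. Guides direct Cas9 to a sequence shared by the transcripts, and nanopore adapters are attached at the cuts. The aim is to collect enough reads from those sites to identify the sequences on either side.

Success depends chiefly on disabling the ends already present. Genomic protocols rely on phosphatase, which suffices when ends are scarce. Their amount in picomoles is approximately 3 × mass in micrograms ÷ mean length in kilobases, however, so 1.5 kb cDNA has twenty times the burden of 30 kb DNA. The surviving 3′ hydroxyls are thought to ligate to the adapter's phosphorylated strand alone. Such adapters persist through washing and commonly hold more than half the available pores without producing sequence.

Preparation therefore begins with a chain terminator. A 50 µL reaction in transferase buffer, containing 2 µg cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂, is held at 37 °C for two hours. It is stopped at 75 °C for 20 minutes and bead-purified. Heat-labile phosphatase is applied next (37 °C, 30 minutes) and inactivated (80 °C, five minutes). Only then are fresh ends created with 10 pmol of Cas9-guide complex (37 °C, 15 minutes).

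Cas9 clings to its product, biasing reads toward the PAM side. It is digested with thermolabile protease (56 °C, 10 minutes), which is then inactivated (70 °C, 15 minutes), with conditions adapted to the enzyme. The library is finished by dA-tailing, adapter ligation and a 0.4× bead cleanup using Short Fragment Buffer. Proteolysis alone improves output severalfold, whereas combining it with blocking can improve output by tens of times.

The first 30 minutes of sequencing are diagnostic. Lingering adapter signal points to incomplete blocking, and vacant pores point to scarce adapted target. Preparations are compared by reads per available pore per minute, and each cut site should produce reads in both directions. Artificial joins can be quantified with a foreign DNA spike containing a target site.

Experience is confined to abundant human repeats on R9.4.1 flow cells. Small panels may give much poorer yields and on-target rates, and newer chemistries call for a pilot run.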